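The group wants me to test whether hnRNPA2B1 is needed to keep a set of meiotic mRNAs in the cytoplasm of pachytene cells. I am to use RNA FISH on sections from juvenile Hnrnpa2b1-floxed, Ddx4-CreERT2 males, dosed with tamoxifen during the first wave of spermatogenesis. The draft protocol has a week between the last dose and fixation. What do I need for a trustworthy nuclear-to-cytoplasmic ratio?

Above all, I need pachytene cells that lack the protein, and a week's delay puts them at risk. Deficient spermatocytes die quickly by apoptosis in the first wave, just as they do in adults. In adults, most spermatocytes are depleted two days after dosing. By the sixth day late pachytene has practically disappeared, and most pachytene cells still present are protein-positive. Measuring such cells could give me a normal ratio and a false conclusion.

Day 2 is the adult choice, and I suspect it is close for pups, but their age and dosing differ. I will take two or three knockouts and age-matched, tamoxifen-treated controls on days 0, 2, 4 and 6. On sections stained for hnRNPA2B1, SYCP3 and H1t, I will count pachytene cells per tubule and score the negative fraction at each meiotic stage. A whole-testis blot would confuse protein loss with cell loss, so I will skip it.

I am dropping the week's wait. The FISH cohort will be fixed on the first day that offers enough pachytene cells with a negative majority, and I will co-stain for the protein to select the cells I measure.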